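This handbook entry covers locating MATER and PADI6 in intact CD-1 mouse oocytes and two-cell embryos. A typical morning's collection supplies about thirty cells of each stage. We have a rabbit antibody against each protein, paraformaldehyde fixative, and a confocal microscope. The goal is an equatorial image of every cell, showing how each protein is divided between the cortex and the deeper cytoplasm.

Stain on the day of collection, with just one hour in primary antibody at room temperature. Extending this overnight to improve penetration can create a false cortical ring.

1. Fix in 4% paraformaldehyde for 30 minutes, wash, and treat with 0.5% Triton X-100 for 30 minutes. Extra detergent will not prevent the ring.
2. Give three five-minute washes in PBS with 1% BSA and 0.5% normal serum. Never store or block overnight here, because the ring develops even without antibody.
3. Apply the one-hour primary immediately, since elapsed time matters most. Afterward, the pattern will survive a night in buffer at 4 °C if necessary.
4. Wash, add secondary for an hour at room temperature, wash, and mount.
5. Divide average cortical signal by average non-nuclear interior signal in unsaturated images. Germinal vesicle oocytes should score around one, although two-cell embryos may have a real, gentle apical gradient.
6. Verify cortical enrichment in sections, where the interior is directly exposed.
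7. On your first run, delay some cells overnight before staining and look for a higher score. This checks the effect locally, since support is thin and not every lab sees it.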